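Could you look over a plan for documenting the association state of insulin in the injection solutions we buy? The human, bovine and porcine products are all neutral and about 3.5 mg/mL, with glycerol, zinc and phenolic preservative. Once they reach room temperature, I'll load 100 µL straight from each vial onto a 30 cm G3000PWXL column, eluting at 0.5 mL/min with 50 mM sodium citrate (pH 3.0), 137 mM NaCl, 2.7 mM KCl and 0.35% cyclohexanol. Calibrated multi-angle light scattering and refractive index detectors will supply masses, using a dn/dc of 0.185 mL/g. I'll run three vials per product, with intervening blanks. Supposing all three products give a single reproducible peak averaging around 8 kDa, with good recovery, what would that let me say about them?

Light scattering reports the mass of whatever reaches the detector, so the question is whether insulin's association state survives the run. At neutral pH and about 0.6 mM, with zinc and phenolic preservative, insulin should be mainly hexameric, at roughly 35 to 36 kDa. The monomer is about 5.8 kDa and the dimer 11.6 kDa.

The main risk is that this eluent dismantles hexamers. At pH 3, the B10 histidines that coordinate zinc become protonated and release it. The column also separates insulin from zinc and preservative while diluting it, roughly tenfold. Cyclohexanol can occupy the phenolic pockets of a hexamer, but cannot replace the lost zinc coordination. To preserve the original state, dissociation would have to be slow relative to a run of roughly 15 to 20 minutes, whereas in acid it should be much faster. Injecting straight from the vial offers no protection.

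A lesser risk is that the column retains larger species, leaving only small ones to be measured. That would require losing most of the protein, which good recovery excludes. An average of 8 kDa instead fits rapidly exchanging monomer and dimer travelling as one peak, with roughly 40% dimer by mass if those are the only species.

The result would therefore show that all three insulins behave similarly in this acidic eluent, with no substantial population of acid-stable aggregates detected. It would not establish their association state in the vials, or even that they share one, since fully hexameric products could give exactly this result. For that purpose, use a neutral eluent with zinc and preservative matched to each formulation, and vary the load to check for dissociation on dilution. Confirm on undiluted product by sedimentation equilibrium or batch light scattering against a matched vehicle, where mainly hexamer is the likely finding.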